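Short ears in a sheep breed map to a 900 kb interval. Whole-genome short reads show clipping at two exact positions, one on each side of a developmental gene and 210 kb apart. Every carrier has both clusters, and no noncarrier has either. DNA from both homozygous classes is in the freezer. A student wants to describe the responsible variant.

**Question 1. Do these observations establish a 210 kb rearrangement?**

They do not. Reads from carrier sequence missing in the reference can align to a short repeat at an intact site. Clipping always starts where the similarity ends, and only carriers supply those reads. A misplaced cluster can therefore be both sharp and perfectly associated, although many clusters are true breakpoints.

**Question 2. Which experiment locates the variant?**

Run long-range PCR across each site separately, priming in cleanly aligned flanks, and sequence the products with long reads. Allow for much more DNA than the reference predicts. Compare the two homozygous classes, since a heterozygote may yield only its shorter allele. A site with reference sequence in carriers is probably intact.

**Question 3. How can the student tell whether the recovered allele explains both clusters?**

She should polish its consensus with short reads, insert it where its flanks match, and adjust the junctions until carrier reads cross unclipped. After she remaps all the sheep, both clusters should be gone and noncarriers should show a deletion. Leftover clipping in carriers points to faulty assembly or a further variant.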